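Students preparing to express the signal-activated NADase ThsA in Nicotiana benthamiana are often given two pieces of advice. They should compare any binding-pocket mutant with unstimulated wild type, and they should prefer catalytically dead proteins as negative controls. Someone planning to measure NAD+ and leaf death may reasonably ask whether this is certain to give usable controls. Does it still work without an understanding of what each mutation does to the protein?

Yes, the comparison works without a known mechanism. When overexpressed in eds1 leaves, Bacillus cereus ThsA pocket mutants such as R371A consume more NAD+ than unstimulated wild type with no signal producer present, and R371A kills tissue. Trusting a published "signal-blind" label therefore puts an overactive enzyme in the control patch. The mutations may release an internal restraint or allow a response to a plant metabolite. A comparison in leaves detects either, whereas purified protein would miss the second.

Infiltrate mutant and wild type separately at OD600 0.80, with p19 at 0.05. Measure NAD+ at 40 hours and score death at days 5–6, in at least three runs. Reject any mutant that depletes more than wild type. The others count as signal-blind only if they accumulate and fail to respond to the signal producer ThsB-Auto.

The catalytic controls leave tissue alive and establish that both enzyme activities are needed, without showing where the signal binds. Use ThsA N112A with ThsB-Auto, and wild-type ThsA with ThsB-Auto E85Q, at 0.40 per partner.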